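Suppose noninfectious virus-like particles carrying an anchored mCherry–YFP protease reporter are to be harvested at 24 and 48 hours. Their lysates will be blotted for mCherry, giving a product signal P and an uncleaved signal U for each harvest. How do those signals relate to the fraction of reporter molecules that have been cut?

Estimate cleavage from anti-GFP blotting alongside mCherry release from permeabilized particles. If a fraction f is cut, and product and precursor yield signals a and b per molecule loaded, then P/(P + U) = af/[af + b(1 − f)]. For partial cleavage, this equals f only when a = b. Each cut makes both fragments, so equal detection would make both antibodies agree. Yet in these lysates anti-mCherry reads several-fold lower, and transfer-free release better fits anti-GFP. The mCherry ratio may thus greatly understate f, so reserve it for the broad trend between harvests.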